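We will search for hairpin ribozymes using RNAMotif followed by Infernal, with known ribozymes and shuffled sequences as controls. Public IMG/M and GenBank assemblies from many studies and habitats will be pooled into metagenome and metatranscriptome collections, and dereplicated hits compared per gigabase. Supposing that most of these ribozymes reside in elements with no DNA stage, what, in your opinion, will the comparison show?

An element with no DNA stage can enter a cDNA library, but ordinary DNA library preparation leaves it behind, since the adapter chemistry and polymerases need DNA. The question is whether anything else could erase or imitate that difference.

On the RNA side, DNase should spare these molecules, and ribosomal depletion should enrich them. Poly(A) selection, size-selective columns or beads, and minimum contig lengths will lose some. Magnesium in the buffers may allow self-cleavage, and tight folding can impede reverse transcriptase, but heat fragmentation and random priming still give readable pieces. These losses would have to be nearly complete across many different protocols to remove the signal, which is unlikely.

Your two collections will also cover different habitats, and a few rich soil or sediment studies could shift the ratio considerably. To reverse it, though, the RNA collection would have to largely miss the habitats carrying these elements while the DNA collection concentrated the minority of DNA-encoded copies. That is implausible for broad pools, and comparing within shared habitats will show how much the mix matters.

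I expect far more dereplicated hairpin ribozymes per gigabase in the metatranscriptomes, with metagenome hits sparse and perhaps close to your shuffled background. A few real DNA hits would be compatible with your premise. The direction should be robust, although the exact fold difference will reflect sampling and assembly as well as biology.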